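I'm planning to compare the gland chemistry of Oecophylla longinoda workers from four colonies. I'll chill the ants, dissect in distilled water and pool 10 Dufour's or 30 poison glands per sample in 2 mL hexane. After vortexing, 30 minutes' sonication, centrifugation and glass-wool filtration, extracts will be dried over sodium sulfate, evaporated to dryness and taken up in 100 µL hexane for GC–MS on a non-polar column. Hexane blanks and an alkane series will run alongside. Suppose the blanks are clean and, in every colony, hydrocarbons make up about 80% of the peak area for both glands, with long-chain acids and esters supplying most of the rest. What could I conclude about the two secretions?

Your weaver ants are formicines, so their poison gland secretion should be mainly aqueous formic acid. Your procedure would remove it almost completely: it leaks into the dissection water, partitions poorly into hexane and evaporates during drying. Any remainder would chromatograph poorly near the solvent front. That loses the principal component, which is easily enough to overturn the comparison.

Evaporating to dryness also depletes volatile alkanes such as undecane, typically a major formicine Dufour's component. Meanwhile, sonicating whole glands extracts tissue lipids and any adhering cuticular hydrocarbons. These could supply much of both profiles, and neither clean solvent blanks nor agreement among colonies would reveal that.

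You could conclude only that the hexane-soluble, less volatile residues of both glands are dominated by hydrocarbons. The 80% would not describe either secretion or show that they are alike. Most likely, the poison secretion is acid-rich and the Dufour's secretion is hydrocarbon-rich. I would collect reservoir contents directly with a capillary, measure formate in an aqueous extract by ion chromatography or an enzymatic assay, and analyse Dufour's contents in a small hexane volume without evaporation. Include internal standards and a non-gland tissue control.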